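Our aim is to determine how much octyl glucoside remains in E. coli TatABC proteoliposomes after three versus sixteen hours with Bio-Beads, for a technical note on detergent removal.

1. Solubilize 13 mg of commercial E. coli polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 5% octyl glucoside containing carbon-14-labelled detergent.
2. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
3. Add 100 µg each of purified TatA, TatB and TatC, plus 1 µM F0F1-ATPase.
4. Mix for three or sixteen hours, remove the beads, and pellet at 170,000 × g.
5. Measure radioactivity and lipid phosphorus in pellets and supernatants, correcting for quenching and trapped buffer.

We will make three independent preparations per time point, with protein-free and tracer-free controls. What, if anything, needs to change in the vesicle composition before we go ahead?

The 13 mg of lipid at 20 mg/mL occupies 0.65 mL, so 5% octyl glucoside gives me about 32 mg of detergent. SM-2 beads hold roughly 0.12 mg of it per milligram of moist beads, which means 200 mg can remove around 24 mg. That leaves some 8 or 9 mg, or about 45 mM before the proteins dilute it, even after unlimited mixing.

That remainder has to divide between water and lipid. The water will hold something approaching the critical micelle concentration of 20 to 25 mM, leaving around one detergent molecule per lipid. I would expect membranes close to saturation, possibly alongside mixed micelles that stay in the supernatant. Three and sixteen hours could then look alike simply because the beads were full at both times. My capacity figure is approximate, but I am fairly confident there is no useful margin, especially if the protein stocks bring more detergent.

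The beads will also take up some lipid, which could make a smaller pellet look like better detergent removal. The phosphorus assay deals with that by giving detergent per lipid. Dissolved detergent carried into the pellet is covered by the trapped buffer correction. I see little reason for the label to end up in breakdown products at pH 7.5 with purified proteins, none of which cleaves glycosides.

As for composition, E. coli polar lipids are a sensible match for these proteins. Proton leakiness, ATPase orientation and the ratio of Tat subunits would matter in a transport assay, but counting residual detergent does not require active or energized vesicles. The proteins amount to well under a milligram against 13 mg of lipid, and the protein-free control should reveal any substantial effect on retention.

I would keep the vesicle composition as written and increase the beads. Leave the first 200 mg step alone, so that vesicles are unlikely to close before the proteins arrive, then add about 600 mg of fresh beads after the proteins and time both incubations from there. With capacity at roughly three times the detergent load, the comparison should reflect how removal depends on time.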